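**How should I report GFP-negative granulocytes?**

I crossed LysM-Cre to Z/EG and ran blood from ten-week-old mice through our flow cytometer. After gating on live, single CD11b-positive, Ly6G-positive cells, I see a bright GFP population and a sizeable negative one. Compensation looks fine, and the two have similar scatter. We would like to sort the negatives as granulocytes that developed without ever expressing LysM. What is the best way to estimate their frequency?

**Best answer**

Most people would count the negatives and confirm with another myeloid driver. Both crosses, however, would inherit Z/EG's blind spots. This transgene can respond well to early Cre yet stay unrecombined when Cre arrives later.

Your priority is to cross LysM-Cre to ROSA26-YFP, changing both locus and promoter. Set gates on Cre-negative blood and compare labelled granulocytes divided by all granulocytes, mouse by mouse.

Before believing either reporter's negatives, establish two things. Germline recombination should label nearly all granulocytes at ten weeks, demonstrating expression. An independently validated Cre acting during myeloid differentiation should also label them, demonstrating late recombination.

If the reporters disagree, run genomic PCR on sorted negatives. A recombined allele indicates failed expression or detection, while an intact one cannot exclude Cre exposure.

The nose offers a parallel. With P0-Cre or Wnt1-Cre, CAG-CAT-EGFP can miss postnatal olfactory neurons while marking their neighbours, although P0-Cre with ROSA26-lacZ labels some. Results vary among labs, so let these controls decide for your colony.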